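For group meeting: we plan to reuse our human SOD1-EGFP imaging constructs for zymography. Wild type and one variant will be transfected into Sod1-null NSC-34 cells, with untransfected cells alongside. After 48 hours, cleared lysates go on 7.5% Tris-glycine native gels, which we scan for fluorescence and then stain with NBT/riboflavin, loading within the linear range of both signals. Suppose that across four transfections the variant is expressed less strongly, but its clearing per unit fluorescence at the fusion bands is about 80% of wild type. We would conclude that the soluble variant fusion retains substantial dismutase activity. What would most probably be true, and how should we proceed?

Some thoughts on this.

The conclusion depends on the clearing at the fusion band coming from the variant itself. Ordinarily I would worry that an inactive variant had paired with endogenous SOD1 and borrowed its activity, but Sod1-null cells remove that possibility. Mitochondrial SOD2 remains and could migrate near the fusion. However, your untransfected lanes would reveal clearing at that position.

Could the tag produce the clearing? EGFP absorbs blue light and this stain is photochemical, so a small contribution is conceivable, and it would scale with fluorescence. But SOD1 is an extremely efficient catalyst, and at loads where wild-type clearing is linear, the tag is very unlikely to account for 80% of that signal.

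Then there is protein you would not see. Aggregated variant could be lost in the pellet or lack fluorescence, but you restrict the claim to the soluble fusion. Immature EGFP would escape the denominator, although with the same tag and harvest time I would not expect a difference large enough to make a nearly dead enzyme look this active. Copper-free protein would fluoresce without clearing, so the ratio reflects metal loading as well as catalysis. That limits how you explain the missing 20% without undermining the activity you observe. Lower expression is handled by normalising within the linear range of both signals.

Most probably, then, the soluble variant fusion really does retain substantial dismutase activity, and I would be quite confident in that reading. Go ahead with the existing constructs as planned, and present the four paired ratios with their spread, reporting the lower expression as a separate observation.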